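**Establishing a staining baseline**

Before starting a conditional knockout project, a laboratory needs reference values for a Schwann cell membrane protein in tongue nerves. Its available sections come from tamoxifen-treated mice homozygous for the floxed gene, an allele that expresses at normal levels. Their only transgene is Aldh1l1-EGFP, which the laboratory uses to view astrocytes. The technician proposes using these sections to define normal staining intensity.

These sections are suitable. Tongue nerves become an unsafe baseline when floxed mice carry induced Aldh1l1-CreERT2, because that driver can delete in Schwann cells as well as astrocytes. The transgene here encodes only a fluorescent protein. With no recombinase present, the floxed gene stays intact wherever the Aldh1l1 promoter is active.

Stain the target and S100 in channels separate from EGFP, and outline the glial area of each bundle using S100. Subtract background from target intensity, average within each mouse, and report the mean and spread across animals.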